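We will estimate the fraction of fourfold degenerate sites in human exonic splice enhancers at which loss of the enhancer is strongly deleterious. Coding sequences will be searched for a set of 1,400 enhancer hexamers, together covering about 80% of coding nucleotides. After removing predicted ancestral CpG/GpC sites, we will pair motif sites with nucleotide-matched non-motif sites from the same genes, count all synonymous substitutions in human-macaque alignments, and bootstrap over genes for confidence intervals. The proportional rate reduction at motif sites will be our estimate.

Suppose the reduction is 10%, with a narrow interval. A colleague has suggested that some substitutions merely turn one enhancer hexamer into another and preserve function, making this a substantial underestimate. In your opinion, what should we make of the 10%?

Let's follow a mutation at a site where enhancer loss really is strongly deleterious. If it destroys the enhancer, selection removes it and we see a missing substitution. If it produces another working enhancer, it can fix and we count it as unconstrained. Our reduction is therefore roughly the fraction of essential sites multiplied by the chance that a mutation destroys function.

With a small motif set, that chance could be near one. But we have 1,400 of 4,096 possible hexamers, about a third, and each site lies in six overlapping windows. With 80% coverage, and motifs resembling one another, most mutations will probably leave the site inside a listed motif. Those motifs won't all be interchangeable, but if only half to a quarter of changes destroy function, our 10% implies roughly 20–40%.

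Then we follow the denominator. Our controls are the leftover 20% of sequence, and any selection there against creating enhancers would shrink the contrast further.

So our colleague is probably right. The 10% measures the net substitution deficit and likely substantially underestimates the fraction we want, however narrow its interval. We should classify every possible change as motif-preserving or motif-destroying across all overlapping windows, and compare each class with matched control changes per mutational opportunity. The deficit among destroying changes is the better estimate, ideally checked with a smaller, high-confidence motif set.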